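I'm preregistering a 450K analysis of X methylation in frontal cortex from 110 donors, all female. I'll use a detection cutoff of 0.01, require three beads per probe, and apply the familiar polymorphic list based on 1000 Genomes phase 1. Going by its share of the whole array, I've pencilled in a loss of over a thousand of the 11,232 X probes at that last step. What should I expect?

People usually fret about mixing XX and XY samples, which your all-female cohort avoids. The weaker link is assuming that a part gets its proportional share of a total. Compiled resources reflect what went into them, and a whole section may have received no attention.

Your estimate borrows an autosomal rate for the X, and it will be far too high. Worse, you might take the extra survivors as good news when some carry variants that distort their signal.

Expect that step to remove zero X probes. That list, Chen 2013, includes neither sex chromosome, although the cross-reactive list published with it includes both. Other polymorphic lists do reach the X, with the differences probably owing partly to reference version.

Tabulate your candidates by chromosome before registering, and specify a recent annotation with demonstrated X coverage, such as one using dbSNP 147. At minor allele frequencies above 1%, budget for about 150–180 X losses, and register the exact count from your manifest.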